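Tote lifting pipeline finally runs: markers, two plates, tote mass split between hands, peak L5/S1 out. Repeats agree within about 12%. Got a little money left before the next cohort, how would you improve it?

I'd spend it on measuring when and how the tote's weight reaches the hands. Peak L5/S1 load usually comes near lift-off or set-down, where your model can give the hands the full weight while the surface still carries some. That tends to inflate the peak and shift its timing, even when repeats agree. It may not happen in every setup, so check yours first.

The best value is usually a rigid platform on load cells under the tote, sampled at around 1,000 Hz on the same system as your plates. Vertical hand force is then tote mass times the sum of gravity and upward acceleration, minus the platform reading. Put three or four markers on the tote for the acceleration, and borrow a third force plate instead if you can.

Before buying, I'd do three things that cost nothing:

- Compare top-down and bottom-up L5/S1 moments on your existing trials. Disagreement around lift-off or set-down points to the hand loads, while a steady offset suggests segment masses, joint location or plate alignment. Check too that the peak vertical pelvis residual stays below 5% of peak net external force, since RMS can hide brief spikes.
- Find out where the 12% comes from, since it could easily be real variation between lifts. If the peaks track reach distance or speed, mark the foot and tote positions, allow practice lifts and average about five repeats, which roughly halves the random error.
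- Check model weight against quiet standing for each person, and filter markers and forces at the same cutoff, starting around 6 Hz. Rerun a few trials at 10 Hz to see whether you're flattening the peak.

Other purchases make more sense for particular questions:

- Instrumented handles are better for twisting, uneven loads or dragging, where the equal split fails, and they capture both transfers. They need six-axis load cells, so they cost more.
- Trunk EMG is better if you're studying fatigue, pain or bracing, because static optimisation largely misses co-contraction.
- More participants are the better buy if the two moment estimates already agree within about 10% through both transfers, the peak residual passes and you're only comparing symmetric lifts within people.

Whichever you choose, pilot it on two people, with one returning for fresh marker placement, then freeze the pipeline before the cohort starts. Also secure the tote's contents so its centre of mass stays put.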